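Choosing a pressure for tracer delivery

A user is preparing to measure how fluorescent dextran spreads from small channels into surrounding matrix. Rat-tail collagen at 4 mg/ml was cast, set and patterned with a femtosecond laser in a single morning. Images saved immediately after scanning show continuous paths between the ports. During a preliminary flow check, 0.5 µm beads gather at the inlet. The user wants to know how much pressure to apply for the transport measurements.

A newly written channel can look open simply because there is still gas inside it. In collagen that has only just set, the walls close when this cavitation bubble collapses, sometimes as much as two hours later.

**Likely cause:** The gel was too young when written. Check this before increasing pressure or blaming clogged beads, since there may be no lumen left to deliver dextran.

**Check:** Compare the setting and writing times, then take new confocal reflectance cross-sections with the gas gone.

**Remedy:**

1. Cast replacement gels on surfaces treated with aminosilane followed by glutaraldehyde.
2. After setting, hold them hydrated for roughly 24 hours before any laser work.
3. Find the dose that gives 8–10 µm lumens at the intended depth in gel of that age.
4. Write, allow the bubbles to disappear, and confirm that beads reach the outlet.
5. Choose the delivery pressure using these confirmed channels.

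**Limits:** The benefit of ageing is known only qualitatively, for this formulation. With another preparation, pattern gels of several ages and see which stay perfusable.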